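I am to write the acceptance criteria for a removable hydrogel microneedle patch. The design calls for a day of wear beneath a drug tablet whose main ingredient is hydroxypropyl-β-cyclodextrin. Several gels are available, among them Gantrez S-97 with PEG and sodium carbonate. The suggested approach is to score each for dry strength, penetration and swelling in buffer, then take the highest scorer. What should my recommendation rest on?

A quick scorecard could crown a gel that leaves pieces of itself in the skin. The Gantrez blend is strong when dry, inserts well and swells generously. It even survives wear under glucose. Nevertheless, its tips detach in excised pig skin after a day under olanzapine tablets with upwards of about 80% of this cyclodextrin.

The scores would also undersell PVA/PVP crosslinked with citric acid. It swells roughly one-fifth as much, but stays whole beneath those tablets and matches or exceeds the olanzapine delivery. That makes it my first choice.

My criteria must therefore apply to a gel and tablet together. For any combination not already proven, I'll require about five arrays with the intended reservoir and five with glucose, left in excised skin above 37 °C buffer throughout the wear period. After identical removal, I'll search under magnification for shortened needles and buried fragments. Passing will mean a dissolved reservoir and no lost tips. I'll retain dry testing for penetration, and use buffer swelling for batch checks once the pair has passed.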